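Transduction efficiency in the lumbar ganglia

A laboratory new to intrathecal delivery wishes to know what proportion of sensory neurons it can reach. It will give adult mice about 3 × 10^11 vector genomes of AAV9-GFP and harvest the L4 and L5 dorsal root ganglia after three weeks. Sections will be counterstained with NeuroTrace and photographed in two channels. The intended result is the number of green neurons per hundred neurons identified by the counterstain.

Outline neurons on the counterstain, but look for GFP-positive neurons beyond those outlines, and for tissue damage, before reporting a percentage. At this intrathecal dose, some of the intensely green neurons in mouse ganglia lack Nissl staining. Measurements confined to the outlines cannot reveal them, and their omission lowers the estimate by an amount that is not established and may be slight.

Begin with the highest-expressing ganglia, imaged so that GFP does not saturate and obscure nuclei. Calculate the usual percentage. Then add every nucleated GFP-positive, Nissl-negative neuron to both numerator and denominator, and calculate it again. A difference too small to alter the conclusion justifies Nissl-only counting. A larger one makes the search worth trying on all samples, with both values reported, because an unvalidated correction that finds only green cells could inflate the result.

Neuron loss requires its own assessment, since some neurons are replaced by satellite glial nodules and cannot be counted in any channel. Score hematoxylin and eosin sections blind for these nodules and for mononuclear infiltrates. When lesions are present, name surviving neurons as the denominator.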